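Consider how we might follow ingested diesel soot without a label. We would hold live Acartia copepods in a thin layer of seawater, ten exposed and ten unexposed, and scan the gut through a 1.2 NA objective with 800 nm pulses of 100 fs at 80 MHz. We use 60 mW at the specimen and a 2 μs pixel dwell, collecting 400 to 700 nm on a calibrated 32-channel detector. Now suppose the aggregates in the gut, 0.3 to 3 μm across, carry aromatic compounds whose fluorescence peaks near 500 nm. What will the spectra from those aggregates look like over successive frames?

I start from what two-photon imaging was developed for: dilute fluorophores in nearly transparent tissue. It relies on negligible linear absorption at 800 nm, so little heat is deposited. Soot is black and absorbs that wavelength directly.

Would the heating matter? At 80 MHz, 60 mW gives 0.75 nJ per pulse. Over a focus of roughly half a square micrometre, that is about 0.15 J/cm², comparable to fluences used deliberately to make soot incandesce. Each pixel receives 160 pulses. Seawater cools the aggregates between pulses, but cannot remove heat as quickly as a femtosecond pulse deposits it, and any vapour bubble then insulates them. Even allowing severalfold losses, I estimate transient temperatures of roughly thousands of kelvin.

Could the aromatic fluorescence still dominate? I doubt it, because adsorption on soot strongly quenches fluorescence, and this heating would desorb or destroy the compounds. Unexposed animals would look reassuringly normal, having no soot to heat.

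I therefore expect bright, broad emission, generally rising towards 700 nm, that swamps any 500 nm band. Over successive frames it should flash and change erratically, then often fade as aggregates fragment or ablate, with bubbles and local gut damage likely. Any initial 500 nm shoulder should disappear quickly. This could locate soot, but would not report its aromatic chemistry. I would run a power series on soot in seawater, starting below 1 mW, with organic-free carbon black for comparison, and try low-power one-photon excitation for the aromatics.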